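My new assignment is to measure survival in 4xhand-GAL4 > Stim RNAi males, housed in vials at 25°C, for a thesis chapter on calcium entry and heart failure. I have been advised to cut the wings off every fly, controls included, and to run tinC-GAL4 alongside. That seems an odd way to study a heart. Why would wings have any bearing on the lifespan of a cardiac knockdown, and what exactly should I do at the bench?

The wings matter because this driver acts outside the heart too. Stim knockdown with 4xhand-GAL4 leaves many adults with blistered or torn wings, and carrying those wings causes much of the early death in males. With tinC-GAL4, the wings are spared and far less lifespan is lost, even though contractility is worse. An ordinary survival curve would have me blaming the heart for deaths that depend on the wings.

The likely source of the damage is the wing hearts. These pumps move hemolymph through the wings, are needed for wing maturation, and express hand but not tinman. Flies with ruined wings may then die by getting stuck. Alternatively, knockdown in hemocytes or pericardial nephrocytes may add to the damage or leave flies too frail to cope with it. I don't have to settle this, since clipping removes wing-dependent deaths either way.

Here is what the job needs.

1. I will cross each driver to Stim RNAi and to a non-targeting RNAi line.
2. I will remove the wings from males of all four genotypes on the day they eclose. Clipping the controls keeps the surgery from becoming a difference between groups.
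3. I will use 20–30 males per group, at up to ten per vial and 25°C.
4. Every three days, I will score deaths and move survivors to fresh food.
5. I will collect three independent survival curves.
6. I will measure each deficit against controls with the same driver and wing treatment.

I expect clipping to take away more than half of the 4xhand-GAL4 deficit and leave roughly 12 days. That remainder is real, but clipping alone cannot tell me which tissue causes it. I will therefore set up both drivers together, clip all four groups, and base the chapter's cardiac claim on the two clipped comparisons.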